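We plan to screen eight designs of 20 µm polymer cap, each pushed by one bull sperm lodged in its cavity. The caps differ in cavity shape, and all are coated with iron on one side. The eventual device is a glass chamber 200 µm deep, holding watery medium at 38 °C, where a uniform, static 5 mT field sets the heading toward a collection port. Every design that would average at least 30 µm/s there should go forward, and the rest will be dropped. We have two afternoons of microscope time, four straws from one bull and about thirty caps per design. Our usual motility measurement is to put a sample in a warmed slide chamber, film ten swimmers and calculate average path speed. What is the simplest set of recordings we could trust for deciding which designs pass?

What must my recordings predict? They must give each design's average speed in a 200 µm chamber at 38 °C under a 5 mT field, so I need to know whether the usual slide reproduces that.

Does the missing field matter? A uniform, static field supplies torque but no pull, so the sperm provides all the propulsion. However, holding the heading could change yawing, rolling and contact with walls, perhaps differently for each cavity. Is the torque big enough? Assuming a 10 nm iron film over 300 µm², the volume is 3 × 10⁻¹⁸ m³. At an assumed magnetisation of 10⁵ A/m, the maximum torque is 3 × 10⁻¹⁸ × 10⁵ × 0.005 = 1.5 × 10⁻¹⁵ N m. An assumed sideways flagellar force of 20 pN acting over 10 µm gives 2 × 10⁻¹⁶ N m. These values are too uncertain to predict a speed change, but I cannot dismiss one.

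Does depth matter? The usual chamber's depth is unstated, but motility slides are often 20 µm deep. That leaves 20 − 20 = 0 µm of clearance, against 200 − 20 = 180 µm in the device. Drag or jamming could therefore fail good designs. Swimmers may follow one wall in the device, but that differs from being squeezed between two.

Are ten swimmers enough? Assuming a standard deviation of 10 µm/s, the standard error is 10/√10, about 3 µm/s. That separates clear cases but not borderline ones, so the observed scatter must decide when I stop.

What would I record, then? I would film ten coupled swimmers per design in a glass chamber with 200 µm spacers, in the device medium at 38 °C and a uniform 5 mT field, scoring progress along the set heading. Designs averaging at least 30 µm/s pass. I would split each design across both afternoons, balancing straws and time since thawing, and film its remaining caps if the mean lies within two standard errors of the cutoff. I expect reliable decisions for clear cases, but remain unsure within a few µm/s of 30.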